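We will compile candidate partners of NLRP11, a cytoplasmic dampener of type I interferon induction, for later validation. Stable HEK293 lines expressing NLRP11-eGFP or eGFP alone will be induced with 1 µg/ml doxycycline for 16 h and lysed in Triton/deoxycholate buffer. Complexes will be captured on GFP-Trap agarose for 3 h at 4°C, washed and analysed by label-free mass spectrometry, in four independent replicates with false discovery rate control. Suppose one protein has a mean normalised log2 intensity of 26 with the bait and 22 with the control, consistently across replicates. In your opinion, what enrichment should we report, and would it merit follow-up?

Report about 16-fold enrichment over eGFP alone, and yes, the protein merits follow-up. The difference is 26 − 22 = 4 log2 units, and 2⁴ = 16. A difference that large, consistent across four independent replicates, should comfortably pass your false discovery threshold. Give the adjusted p-value alongside it.

The comparison suits the purpose. The eGFP line shares the doxycycline treatment, lysis, beads and tag, so proteins that simply stick to agarose, the nanobody or eGFP should appear in both samples. The excess is attributable to the NLRP11 portion of the bait.

One might wonder whether a 27 kDa tag could disturb NLRP11's folding or cover a binding surface, leaving it unable to dampen interferon induction. A covered surface would mainly cause partners to be missed, which does not undermine one you have recovered. For the tag to explain this hit, the fusion would have to create binding that native NLRP11 lacks, as when a misfolded protein attracts chaperones. Nothing described points to that, and eGFP folds as an independent domain that many cytoplasmic proteins tolerate. Your claim is also only that this is a candidate, which does not depend on first proving that the fusion inhibits signalling.

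List it as a candidate NLRP11-associated protein, whether bound directly or through a complex, with a log2 enrichment of 4, and take it into your planned validation, for example by reciprocal co-immunoprecipitation.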